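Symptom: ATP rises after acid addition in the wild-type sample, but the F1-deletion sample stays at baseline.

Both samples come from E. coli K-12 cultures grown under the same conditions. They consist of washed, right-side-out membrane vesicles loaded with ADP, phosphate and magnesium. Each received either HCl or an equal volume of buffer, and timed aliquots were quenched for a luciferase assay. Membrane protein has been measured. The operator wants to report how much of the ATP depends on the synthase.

Use the F1-deletion trace as background and subtract it in the ordinary way. A flat line is the expected result for this preparation.

Such a line needs more scrutiny when it comes from intact, starved cells. There, an F1 deletion may also have lost substrate-level ATP production, and a metabolically competent FO deletion may still respond to acid. Whole-cell work therefore calls for both deletions and a parallel glucose pulse for every strain before any is accepted as a blank.

These samples, however, are washed vesicles. The cytoplasm has been removed from wild type and mutant alike, so neither has a working glycolytic pathway that the other could lack. Glucose would produce no useful response in either, and that control does not apply.

Complete the analysis as follows.

1. Convert luminescence to ATP with standards prepared in the same quenched, neutralized buffer as the samples.
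2. Divide by membrane protein so that the preparations are on the same scale.
3. For each preparation, calculate R(t) = [ATP(t) − ATP(0)]acid − [ATP(t) − ATP(0)]buffer. This removes ATP present at the start, including any carried in with the ADP, and drift unrelated to the pulse.
4. Calculate R(wild type) − R(F1 deletion) at each sampling time.
5. Take the maximum difference as the net yield. If a rate is wanted, use the early linear portion, provided that sampling was fast enough to resolve it.
6. Repeat with independent vesicle preparations, and give the mean and spread together with the size of the pH step.

Report the result as synthase-dependent ATP formation driven by an imposed pH gradient. Keep the claim to these assay conditions, because an artificial pulse does not establish that the organism uses oxidative phosphorylation while growing.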